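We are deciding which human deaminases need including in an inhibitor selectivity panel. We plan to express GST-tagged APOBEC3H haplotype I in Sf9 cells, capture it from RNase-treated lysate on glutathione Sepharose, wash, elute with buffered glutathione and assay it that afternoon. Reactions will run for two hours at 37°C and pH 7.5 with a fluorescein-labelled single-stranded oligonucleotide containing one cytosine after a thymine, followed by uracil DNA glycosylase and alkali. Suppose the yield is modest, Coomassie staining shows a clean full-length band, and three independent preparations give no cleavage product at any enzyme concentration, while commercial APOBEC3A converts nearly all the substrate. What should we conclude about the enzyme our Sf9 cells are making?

Three blank preparations make a one-off handling error unlikely, although they would all share any fault built into the procedure. The APOBEC3A result shows that the oligonucleotide, glycosylase and alkali steps work. A cytosine after thymine also suits APOBEC3H, and two hours at pH 7.5 should reveal some product from a reasonably active preparation, even if it is much slower than APOBEC3A.

Bound RNA can inhibit APOBEC3H, but the RNase treatment and washes should relieve much of that, while the short duplex holding its dimer together should be largely protected. The glutathione is buffered, so acidification is unlikely. GST could interfere, but a flexibly attached tag seems a weak explanation for complete silence.

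The two enzymes have had very different histories, though. The commercial one is a comparatively robust protein, formulated and sold because it retains activity. Haplotype I carries glycine at position 105, which makes it poorly stable, and here it has been diluted out of the cytoplasm, exposed to RNase, washed and eluted over several hours. It could be active in the cell and lose its working fold along the way. The modest yield fits that instability, and a full-length band on a denaturing gel says nothing about folding or zinc occupancy. Adding more inactivated protein would not help.

So cells making dead enzyme and cells making fragile, active enzyme would both give this result. Dropping APOBEC3H on that basis could leave a real gap in the selectivity panel.

I would conclude only that the eluted material is inactive in this assay, and keep APOBEC3H on the list. My one check would be to assay fresh RNase-treated lysate from the expressing cells beside matched lysate expressing a catalytic glutamate mutant, which accounts for host nucleases and other background. Product specific to the wild type would point to loss during purification. I am confident that the present data cannot establish that the cells make inactive enzyme, and I think it more likely than not that the lysate will show activity.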